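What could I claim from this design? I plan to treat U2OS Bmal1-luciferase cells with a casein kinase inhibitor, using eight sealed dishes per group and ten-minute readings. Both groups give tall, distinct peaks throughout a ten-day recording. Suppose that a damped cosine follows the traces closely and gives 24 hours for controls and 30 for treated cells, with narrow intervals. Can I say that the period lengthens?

Best answer: Narrow intervals from one estimator leave out any error belonging to the estimator itself. With a few shallow cycles, switching methods can even reverse a significant effect, probably because changes in wave shape displace landmarks by as much as the treatment does.

That requires the accumulated timing difference to be small enough for shape to imitate it. Your rhythms stay distinct for 240 hours, in which controls would complete ten cycles and treated cells eight. Shifting landmarks within a cycle cannot remove two whole cycles.

So yes, report a lengthening of about six hours from your cosine fits, with a confidence interval based on the replicate dishes.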